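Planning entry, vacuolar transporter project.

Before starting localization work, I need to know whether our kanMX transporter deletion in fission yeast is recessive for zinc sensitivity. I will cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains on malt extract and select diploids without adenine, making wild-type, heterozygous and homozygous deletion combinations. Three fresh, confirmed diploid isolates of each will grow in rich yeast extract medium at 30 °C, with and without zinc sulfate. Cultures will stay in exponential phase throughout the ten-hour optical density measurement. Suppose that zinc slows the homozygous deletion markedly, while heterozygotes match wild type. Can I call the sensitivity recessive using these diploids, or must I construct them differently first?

The inference rests on the heterozygote growing like wild type, so what matters is whether it could do so without one functional copy being sufficient. The most obvious candidate is sporulation. Fission yeast h⁺/h⁻ diploids enter meiosis readily, and a culture that produced haploids could become enriched for wild-type segregants under zinc. That, however, requires starvation, especially for nitrogen. Your isolates are fresh and confirmed, and they remain exponential in rich yeast extract medium, which represses meiosis. Even a few spores carried over would have to germinate and overtake the culture, which is unrealistic in ten hours.

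A second possibility is that the supposed heterozygotes are really haploids or have lost the deletion. Complementation between ade6-M210 and ade6-M216 selects diploids, and recombination between those alleles to give a prototrophic haploid is rare. Confirmation of the isolates addresses that directly. Mitotic homozygosis or chromosome loss could occur in occasional cells, but three or four generations would not let them dominate, still less in three separate isolates.

The third is an assay too mild to show sensitivity in diploids. Your homozygous deletion rules that out, since it slows markedly at the same ploidy and in the same medium. The cultures without zinc separate zinc sensitivity from a general growth defect, and all three genotypes share the same ade6 and mating-type configuration. A heterozygous effect might emerge at some other zinc concentration, but dominance is always defined for a phenotype under given conditions. Diploids engineered not to sporulate would therefore remove a problem that your growth conditions already avoid.

Yes, use these diploids as planned. If the heterozygotes match wild type while the homozygous deletion slows markedly in zinc, you can call the sensitivity recessive under the conditions tested. I am confident in that reading, and you can go on to the localization work without constructing different strains.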